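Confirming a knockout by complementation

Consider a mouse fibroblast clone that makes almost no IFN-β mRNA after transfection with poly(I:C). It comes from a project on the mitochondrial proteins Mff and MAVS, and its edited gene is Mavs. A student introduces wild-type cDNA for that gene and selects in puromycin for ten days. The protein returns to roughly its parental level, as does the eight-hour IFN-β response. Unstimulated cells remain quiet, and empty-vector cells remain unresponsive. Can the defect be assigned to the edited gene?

An interferon rescue depends on the restored protein being in a form that can signal. Stably re-expressed wild-type Mff can fail this requirement because it becomes excessively phosphorylated at its inhibitory AMPK site. Mff add-backs therefore call for a phosphorylation check, with transient expression or the S146A mutant.

Here, however, the restored protein is MAVS, and Mff still comes from its own untouched gene. The selected line is appropriate and can be read as usual. Repeat the comparison in independent experiments, and attribute the defect to loss of MAVS.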